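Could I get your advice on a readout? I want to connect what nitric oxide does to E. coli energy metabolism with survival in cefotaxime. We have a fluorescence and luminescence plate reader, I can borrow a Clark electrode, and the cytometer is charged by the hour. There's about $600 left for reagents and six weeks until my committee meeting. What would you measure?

I'd measure oxygen consumption with the Clark electrode and pair it with membrane potential, ATP and colony counts. NO directly inhibits the terminal oxidases, and respiration is nearly free to measure, but inhibited cells may retain enough proton motive force to be killed.

1. Use weeks one and two to find donor doses giving partial and complete inhibition, and time the recovery. Try 0.1 to 1 mM DPTA NONOate at OD600 0.2 and 37 °C. Include a cell-free donor blank, because NO itself consumes oxygen. Read potential in drug-free cells with 1 µM DiSC3(5), against untreated and depolarized references.
2. In weeks three and four, compare vehicle, donor, cefotaxime (10 times MIC) and both on three separate days. Count survivors at 0, 1, 2 and 4 hours, and include decomposed donor. Compare LB with minimal medium containing 0.4% glucose, since rich broth may mask protection, though that's uncertain for cefotaxime. Use about 50 µM CCCP, with and without drug, to check that depolarization protects.
3. Measure ATP in those cultures with BacTiter-Glo in white plates. A small kit should leave money for donor and dye. Sample just before cefotaxime and from drug-free cultures afterward, since filamentation and lysis distort normalization. Add samples straight to reagent, as pelleting changes ATP.
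4. Keep the last two weeks for repeats and a plot of survival against respiratory inhibition and depolarization.

Record growth too, because your committee will ask whether slower growth explains the protection. A chloramphenicol control matched for growth rate helps, though it also lowers respiration.

I'd skip cytometry, since filaments complicate membrane potential measurements. If the electrode falls through, a phosphorescent oxygen probe under oil works in many plate readers.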